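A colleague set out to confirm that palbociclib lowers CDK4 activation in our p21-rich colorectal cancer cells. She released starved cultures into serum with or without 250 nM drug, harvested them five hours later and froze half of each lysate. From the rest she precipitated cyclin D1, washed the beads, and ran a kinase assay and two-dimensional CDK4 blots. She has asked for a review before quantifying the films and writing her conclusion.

Most people would first compare the cyclin D1 lanes, expecting less activity and less T172 phosphorylation. Both can stay undiminished despite effective treatment. The drug washes off, and the active complexes apparently become p21-free, however predominant p21-bound complexes were initially.

She should blot the frozen halves for phospho-T826 relative to total pRb to judge inhibition, then precipitate p21, where both decreases are expected. She should report the two precipitations separately, giving CDK4 recovery and both measures per recovered CDK4. The precedent is qualitative and limited to one line, making her own paired comparison important.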